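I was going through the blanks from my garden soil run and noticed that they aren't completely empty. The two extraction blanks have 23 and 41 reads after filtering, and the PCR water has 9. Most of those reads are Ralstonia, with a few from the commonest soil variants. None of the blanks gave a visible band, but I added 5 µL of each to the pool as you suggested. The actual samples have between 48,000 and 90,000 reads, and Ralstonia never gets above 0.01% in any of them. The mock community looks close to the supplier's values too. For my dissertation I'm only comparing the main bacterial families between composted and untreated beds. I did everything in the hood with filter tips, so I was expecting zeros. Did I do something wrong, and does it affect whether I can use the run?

You did nothing wrong, and you can use the run. Blanks rarely give zero reads, even with careful technique, and your highest has less than a thousandth of the reads in your smallest sample.

Ralstonia is a well-known contaminant of kits and water, which a hood and filter tips cannot remove. The few soil reads probably reflect slight carryover or reads assigned to the wrong index. Neither could shift the main families at these levels, and your mock community is further reassurance.

To finish the analysis:

1. Keep a copy of the full table, then remove the blanks and mock before comparing beds.
2. Leave the sample counts as they are. In particular, don't delete every variant found in a blank, because you would lose some of your commonest real soil organisms. Ralstonia is too rare to matter either way.
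3. Compare families between composted and untreated beds as planned, treating each bed as the replicate if you took several samples from it.
4. Put the control counts in an appendix and mention them in your results.

You could write: "Extraction blanks yielded 23 and 41 reads and the PCR blank yielded 9, compared with 48,000 to 90,000 per sample. Blank reads were mainly Ralstonia, which did not exceed 0.01% in any sample, so no contaminant correction was applied."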